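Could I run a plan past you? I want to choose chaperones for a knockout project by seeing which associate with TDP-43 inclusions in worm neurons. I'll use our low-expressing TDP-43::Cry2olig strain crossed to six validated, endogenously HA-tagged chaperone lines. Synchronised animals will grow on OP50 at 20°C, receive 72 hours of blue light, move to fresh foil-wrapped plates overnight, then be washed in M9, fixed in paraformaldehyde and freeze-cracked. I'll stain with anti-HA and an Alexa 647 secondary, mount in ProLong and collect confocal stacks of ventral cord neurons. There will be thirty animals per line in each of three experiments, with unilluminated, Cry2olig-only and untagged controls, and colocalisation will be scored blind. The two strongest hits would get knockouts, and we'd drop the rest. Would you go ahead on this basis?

A chaperone can score as a hit only if an inclusion forms, recruits it, and still holds it when the fixative arrives. Seventy-two hours of blue light provides a reasonable opportunity for the first two events. The difficulty is the night under foil. Cry2olig clustering reverses in darkness, roughly over tens of minutes to a few hours. Prolonged illumination can drive TDP-43 into assemblies that no longer need light, but low expression makes that less assured, and nothing stated shows that inclusions persist in this strain.

During that night, TDP-43 could disperse or be degraded, while chaperones could finish their work and leave. A chaperone that efficiently dismantles inclusions might therefore score poorly, whereas one trapped in a stubborn remnant might rank first. The unilluminated and Cry2olig-only controls would not expose this distortion, because neither shows what the TDP-43 inclusions contained when the light went off. Dropping four candidates would make the error costly.

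Later losses are less troubling. The M9 wash acts on intact animals, and paraformaldehyde should retain associated proteins before freeze-cracking opens them. Antibodies may penetrate dense cores poorly, but surface recruitment should remain visible as a rim. Gut autofluorescence is weak in the far red, and untagged animals reveal nonspecific staining. Binding to the light-sensitive module is covered by the Cry2olig-only control. Since anti-HA reveals only the chaperone, scoring does presume that the TDP-43 fusion carries a fluorescent marker, as such constructs usually do.

The overnight dark period is a substantial enough risk that the plan should change before it determines the knockouts. Animals should be fixed directly at the end of illumination, with blue light maintained through washing and the start of fixation, and candidates should be ranked on those samples. It is very likely that darkness would remove reversible clusters, although how much TDP-43 would remain is uncertain. As written, the screen risks selecting chaperones associated with the leftovers while discarding those most active against inclusions.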